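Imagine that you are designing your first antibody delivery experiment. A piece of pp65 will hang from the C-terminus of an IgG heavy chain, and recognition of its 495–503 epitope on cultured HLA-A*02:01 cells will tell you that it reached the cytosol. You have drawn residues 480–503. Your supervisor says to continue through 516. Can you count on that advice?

Yes, you can. In exactly this system, those thirteen native residues remove the background, and killing remains about as good as with free minimal peptide.

Consider what your original drawing would do. That molecule puts epitope onto surface MHC-I even at four degrees, when uptake has stopped. It gets cells killed when they have no receptor for the antibody. So even if your antibody really delivers, a positive result would not prove it.

Extend the sequence and you close that outside route. Now the epitope has to reach the cytosol and be processed before it appears. We still don't know whether the short version loads as an intact protein or as fragments, but the tail works regardless.

Could you compromise and add three or four residues? No, because below about seven you get no display, even in warm cells. The strongest killing comes with about thirteen to sixteen. So keep your fifteen upstream residues, take your supervisor's advice, and order 480–516.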